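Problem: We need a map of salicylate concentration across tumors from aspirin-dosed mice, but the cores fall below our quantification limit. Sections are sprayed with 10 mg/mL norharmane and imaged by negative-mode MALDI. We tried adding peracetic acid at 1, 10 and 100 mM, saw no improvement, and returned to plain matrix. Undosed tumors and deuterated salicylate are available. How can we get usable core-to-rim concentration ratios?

Remedy: Recover sensitivity before calibrating. Your series skipped the region near 5 mM, where peracetic acid can roughly double salicylate signal. At 1 mM it does little, and by 10 mM it is already worse than plain matrix, probably in part because crystals become coarse and uneven.

1. Dry equal droplets of 1 mM salicylate on undosed tumor sections in triplicate.
2. Spray matrix containing 0, 2, 3.5, 5 or 7 mM additive. The exact peak is uncertain, so test them all.
3. Divide mean droplet intensity at m/z 137.02 by the plain-matrix value. Do not normalize to the deuterated standard yet, because that cancels shared enhancement.
4. Examine crystals on the tissue under polarized light. Choose a fine, even coating with a gain exceeding replicate scatter, taking the lower concentration in a tie.

Then spray deuterated salicylate with the chosen matrix and calibrate the intensity ratio on tumor tissue. Confirm fragmentation to m/z 93.03, blank undosed sections and no delocalization. Report core-to-rim ratios only where both regions exceed the new quantification limit.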